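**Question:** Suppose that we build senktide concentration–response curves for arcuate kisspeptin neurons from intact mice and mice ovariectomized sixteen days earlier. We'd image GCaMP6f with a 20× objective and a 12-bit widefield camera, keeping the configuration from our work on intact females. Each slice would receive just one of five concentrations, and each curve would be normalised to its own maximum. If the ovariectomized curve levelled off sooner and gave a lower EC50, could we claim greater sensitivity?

**Best answer:** Desensitisation is the standard objection to an early plateau, but with one application per slice nothing carries over between doses. That leaves the question of whose maximum you are measuring, given that the instrument was configured for only one of the two conditions. A treatment can raise a sensor's output before any stimulus arrives. The signal then meets the top of the detector's range early, and all stronger stimuli read alike.

In your experiment, ovariectomized cells could reach 4095 counts at a middling concentration. Normalising would relabel that ceiling as 100%, and the halfway point would move to a lower dose. Gonadectomized tissue does respond more strongly to senktide, which makes clipping more likely, but you couldn't tell how much of the EC50 shift was real. Averaging over a cell can conceal the trouble, because its brightest pixels saturate before its mean trace goes flat.

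The fact to plan around is that resting GCaMP6f fluorescence in these neurons can be severalfold higher after gonadectomy, even though indicator protein appears similar and baseline events are no more frequent. Altered calcium handling is a plausible explanation, but hasn't been shown.

Run your top concentration on trial slices from each group before collecting any curves. If one illumination can't cover both, use the same exposure and gain but different light levels, chosen to give matching baseline histograms. Begin with the 90th percentile below about 1,200 counts, and go lower if any cell's pixels reach the limit. Note the measured power for every slice, and fit curves only from settings that leave the largest responses unclipped.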